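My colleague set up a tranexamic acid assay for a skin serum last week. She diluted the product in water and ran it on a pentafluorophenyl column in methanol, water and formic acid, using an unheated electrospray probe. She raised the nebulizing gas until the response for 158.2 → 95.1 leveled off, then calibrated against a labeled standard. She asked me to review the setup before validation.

Raising the nebulizing gas deserves a second look when an unheated probe sprays acetonitrile-rich eluent. An amine's signal can then move into its acetonitrile adduct, leaving little [M+H]⁺ to fragment. Her eluent is based on methanol and her diluent is water, so there is no acetonitrile to form that adduct. Optimizing the gas on the protonated ion's transition was the right approach. She should keep 158.2 as the precursor, fix the source settings and proceed with the usual checks of accuracy, precision and matrix effects.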